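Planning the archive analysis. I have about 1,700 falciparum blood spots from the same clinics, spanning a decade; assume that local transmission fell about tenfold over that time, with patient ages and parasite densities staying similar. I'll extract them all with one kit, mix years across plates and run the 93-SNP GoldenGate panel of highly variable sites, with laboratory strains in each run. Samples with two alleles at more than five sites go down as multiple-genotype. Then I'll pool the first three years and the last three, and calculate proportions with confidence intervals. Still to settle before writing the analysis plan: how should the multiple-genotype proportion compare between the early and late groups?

Fewer infectious bites mean fewer superinfections, and fewer mixed infections for mosquitoes to pass on. Could the five-site cutoff manufacture a trend? Unrelated clones should differ at roughly 30 to 40 of these sites, and siblings at about half that, while scoring errors should affect only a few. Some very close relatives will be missed, but similar densities and mixed plates keep misclassification broadly comparable between periods, so the cutoff should not determine the direction.

With roughly 500 samples per group if sampling is even, confidence intervals will be about four percentage points either side. The multiple-genotype proportion should be clearly lower in the late group, though probably by less than tenfold, because co-transmission persists.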